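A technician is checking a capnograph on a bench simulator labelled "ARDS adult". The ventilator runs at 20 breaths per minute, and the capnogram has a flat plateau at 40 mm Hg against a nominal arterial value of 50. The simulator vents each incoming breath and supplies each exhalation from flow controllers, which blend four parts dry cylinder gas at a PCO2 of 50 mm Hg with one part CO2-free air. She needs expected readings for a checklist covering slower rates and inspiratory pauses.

An expired CO2 reading arises from the mixture of gases reaching the sensor. If a fraction f contains no CO2 and the remainder has partial pressure Ps, conservation of CO2 at a common total pressure gives:

P = (1 − f) × Ps.

Using one prediction for different breathing patterns requires both f and Ps to stay constant.

In a patient, they need not. During a pause, alveolar gas probably mixes and approaches venous PCO2 while collapsed regions reopen, and a long exhalation lets slow regions contribute. Thus a 10-second inspiratory hold with a 4-second expiration can erase the average arterial-to-end-tidal gap, even in non-severe ARDS, and overshoot by 1–2 mm Hg. Fixed dilution would predict too low a reading there.

Here, however, flow controllers make every exhalation afresh. The cylinder fixes Ps, and the blend fixes f. No blood adds CO2 during a pause, and no compartment can reopen or empty late. The flat plateau also shows that the analyser already has time to settle. The ordinary dilution calculation therefore applies.

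1. Obtain the diluting fraction from the blend: f = 1/(4 + 1) = 0.20.
2. Calculate the expected plateau: P = 0.80 × 50 = 40 mm Hg.
3. Check this against the baseline reading. The observed fraction is (50 − 40)/50 = 0.20, which agrees.
4. Enter 40 mm Hg for every slower rate and every pause on the checklist, including the first exhalation after release.
5. Run each setting, confirm a plateau, and compare the result with 40, allowing for the stated tolerances of the gas, controllers and analyser.

To recover the source value from any of these readings, divide by 0.80. The gap of 10 mm Hg should persist throughout. A departure beyond tolerance calls for the usual checks of calibration, leaks and delivered flows.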